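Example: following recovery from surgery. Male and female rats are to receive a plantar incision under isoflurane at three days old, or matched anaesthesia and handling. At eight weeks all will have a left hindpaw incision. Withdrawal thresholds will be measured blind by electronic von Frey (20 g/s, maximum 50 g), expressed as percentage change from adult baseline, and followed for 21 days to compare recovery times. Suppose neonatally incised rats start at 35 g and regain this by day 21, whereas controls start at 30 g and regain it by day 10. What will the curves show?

The groups differ in starting threshold as well as recovery, so the first question is whether dividing by baseline distorts the comparison. If both fell to an illustrative 15 g, the neonatally incised rats would show a 57% fall and the controls a 50% fall. A gap of about seven percentage points could therefore appear at identical absolute thresholds. That matters when interpreting a small difference in peak depth or area under the curve, so grams should be plotted alongside percentages.

It cannot create the difference in recovery time, however. Each animal reaches zero percent change exactly when it regains its own baseline, whatever that baseline is. The neonatally incised group will pass 30 g before reaching 35 g, but at that point it is still about 14% below its own normal threshold.

Growth or repeated testing could shift thresholds over three weeks, but both groups share the same age and schedule, and there is no evident reason for a differential drift large enough to explain eleven days. Both baselines also lie comfortably below the 50 g ceiling.

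Both curves will start at zero and drop sharply after the adult incision, probably reaching their lowest values within the first day or two. Controls will return to zero by day 10, while the neonatally incised rats will remain below zero until about day 21. The curves will thus show hypersensitivity lasting roughly twice as long after neonatal injury, despite a higher resting threshold. The figures given do not determine the relative depth of the initial falls.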